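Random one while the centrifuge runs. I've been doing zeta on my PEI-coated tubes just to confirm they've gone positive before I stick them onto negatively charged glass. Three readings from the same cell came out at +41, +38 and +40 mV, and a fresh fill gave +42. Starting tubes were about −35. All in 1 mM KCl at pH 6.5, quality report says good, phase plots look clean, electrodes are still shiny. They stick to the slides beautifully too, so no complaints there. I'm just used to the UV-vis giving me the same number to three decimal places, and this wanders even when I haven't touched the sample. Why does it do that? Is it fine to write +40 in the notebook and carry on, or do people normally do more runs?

Yes, write +40 and carry on. Three readings plus a fresh fill is plenty for this purpose, and a spread of 4 mV is good repeatability. Your tubes have shifted by about 75 mV, so there's no doubt that the charge has reversed.

It wanders because the instrument estimates how fast particles drift in an electric field, using light scattered from a tiny volume. That drift has to be separated from random Brownian motion, and each run sees a slightly different collection of tubes and bundles, with the larger ones contributing more of the signal. The sample keeps rearranging itself even when you leave it alone. Your UV-vis averages absorption over an enormous population with a very steady signal, so it repeats much more closely.

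I'd record it as +40 ± 2 mV (standard deviation, four readings, two fills) in 1 mM KCl at pH 6.5. Note the conversion model too, usually Smoluchowski, since it gives an apparent zeta potential for nanotubes. That's perfectly good for comparing batches, provided you keep the salt and pH the same, as PEI's charge depends on pH.

More runs would only be worthwhile if you needed to distinguish coatings a few millivolts apart, and then separately prepared batches would tell you more than repeats on one cell.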